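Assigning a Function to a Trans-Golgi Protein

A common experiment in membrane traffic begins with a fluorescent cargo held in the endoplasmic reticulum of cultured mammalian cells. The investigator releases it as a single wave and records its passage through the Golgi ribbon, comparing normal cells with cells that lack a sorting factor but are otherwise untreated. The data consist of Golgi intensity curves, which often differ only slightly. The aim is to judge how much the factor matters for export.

These cells still have their microtubules. After loss of AP-1 or BIG1/2, microtubule-dependent tubules can remove apparently unsorted cargo, so fading fluorescence understates or conceals the defect. Record both groups with and without 10 µM nocodazole, applied four hours before release and maintained. Fit each decline to obtain its time constant, τ. If τ(perturbed)/τ(control) is larger in nocodazole, a bypass is likely, although this artificial condition cannot measure the factor's normal share of traffic. In drug-free cells, also look for excess tubules carrying normally separated cargoes together.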